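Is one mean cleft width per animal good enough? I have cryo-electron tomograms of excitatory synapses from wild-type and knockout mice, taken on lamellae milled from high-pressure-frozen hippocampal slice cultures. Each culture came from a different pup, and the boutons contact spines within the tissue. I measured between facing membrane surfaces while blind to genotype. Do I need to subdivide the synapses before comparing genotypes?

Your per-animal means are fine. Subdividing becomes important with isolated terminals, because those retaining an open scrap of postsynaptic membrane can measure around 40 nm, while those with a sealed compartment stay near the intact 31 nm or so. A changing mixture can then imitate a genotype effect. Your synapses were vitrified within tissue, and any spine cut by milling was already frozen in place, so that mixture never formed. Average within each animal, compare genotypes with animals as replicates, and state that you measured between facing surfaces.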